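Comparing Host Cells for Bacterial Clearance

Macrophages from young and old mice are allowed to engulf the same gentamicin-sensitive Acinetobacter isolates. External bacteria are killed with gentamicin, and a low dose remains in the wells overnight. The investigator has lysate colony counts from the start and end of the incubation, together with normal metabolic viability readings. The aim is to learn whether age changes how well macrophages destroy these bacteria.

Falling lysate counts are usually read as killing, but bacteria that exit alive into gentamicin also vanish, even when bulk host viability is normal. About two hours before each harvest, wash twice and add antibiotic-free medium. Plate the entire supernatant (S) and the same well's lysate (L), and report S/(S+L) beside retention, which is L divided by baseline. High release means low retention cannot establish clearance. Check each isolate for growth in this medium by microscopy or timed plating of macrophage-free supernatant, since optical density can miss early divisions. Shorten the window if bacteria multiply.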